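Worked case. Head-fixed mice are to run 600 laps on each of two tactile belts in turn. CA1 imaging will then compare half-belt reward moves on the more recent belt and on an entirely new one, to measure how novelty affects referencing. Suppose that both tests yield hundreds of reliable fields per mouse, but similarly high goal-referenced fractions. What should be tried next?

Poor imaging is an unlikely culprit when so many fields are reliable.

Consider what the reference condition has already been through. A control measured after an earlier change of conditions may still carry that change's effect, leaving little room for another.

The familiar belt here is the animal's second environment. On such a belt, CA1 can become largely goal-referenced and remain so despite matched training. Both tests might therefore be elevated, and concluding that changing belts leaves referencing untouched would miss a shift that preceded imaging. This remains a suspicion to check, since the evidence is slight and laboratories disagree.

Start again with naive mice, because returning to the original belt may not restore its baseline. Counterbalance the belts, and test the first before any other is encountered, using about 100 laps on either side of the move. Test the second immediately and after 600 laps, alongside controls retested on the first. A rise that fades points to novelty, and one that persists beyond any change in controls points to environment order.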